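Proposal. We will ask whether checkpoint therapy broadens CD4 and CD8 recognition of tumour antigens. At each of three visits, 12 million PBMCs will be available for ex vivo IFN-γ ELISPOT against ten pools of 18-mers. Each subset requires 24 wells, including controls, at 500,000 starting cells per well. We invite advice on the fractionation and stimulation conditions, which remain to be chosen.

Review. Your budget requires every starting aliquot to be used twice, so whatever is removed for one assay must perform in the other. Cells lifted out of a mixture may lose help that they normally receive, which makes the direction of separation consequential.

Two conventional depletions would supply only half your wells. Selecting CD4 cells would supply them all, but sparse data suggest a threefold drop in CD4 spots, possibly from missing accessory cells. Weak pools would score negative and breadth would be understated. Selected CD8 cells show no comparable drop, probably because they act as each other's presenting cells.

I recommend one separation with anti-CD8 Dynabeads. Keep the washed CD8 cells on their beads and use the unbound fraction for CD4 responses. Bring each to 2.4 ml and plate 100 µl per well. Specify 3.3 µg/ml per peptide for CD8 cells and 0.33 µg/ml for CD4 cells, whose counts seem to fall at the higher dose. Because sensitivity near the detection limit is uncertain, first compare bound CD8 cells with CD4-depleted PBMCs in weak responders.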